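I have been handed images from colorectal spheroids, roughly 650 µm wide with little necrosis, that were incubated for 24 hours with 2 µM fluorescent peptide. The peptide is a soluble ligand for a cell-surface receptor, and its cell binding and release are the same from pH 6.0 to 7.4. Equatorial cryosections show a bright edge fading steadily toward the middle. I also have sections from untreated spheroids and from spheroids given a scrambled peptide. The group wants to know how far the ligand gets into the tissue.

I will plot background-subtracted intensity against distance from the surface and read the decline as the reach of the ligand. Untreated sections will supply the background, and 20 µm bins should resolve the slope.

The dose, timing and spheroid size do remind me of pHLIP variant 3, for which predicting an inward fade would be a mistake. That peptide inserts into membranes under acidic conditions and seems to accumulate there, so after a day the core can far outshine the rim. But that requires retention to depend on acidity. This ligand binds and lets go equally across the relevant pH range, so an acidic center gives it no extra hold. The ordinary penetration analysis applies.

For each spheroid, I will report the depth at which intensity falls to half its edge value, then summarize across spheroids. The scrambled peptide will help me judge how much staining is nonspecific. I will describe the result as the distribution of retained ligand at 24 hours, since washing removes the free peptide.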